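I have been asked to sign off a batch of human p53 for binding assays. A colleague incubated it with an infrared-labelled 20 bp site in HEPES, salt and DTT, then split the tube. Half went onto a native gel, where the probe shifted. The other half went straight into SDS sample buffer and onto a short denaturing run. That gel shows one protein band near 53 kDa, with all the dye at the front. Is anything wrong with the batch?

Should I have expected any dye to run with the protein? That happens when p53 has been mildly fixed with glutaraldehyde before a cold SDS run. The oligomers then survive, and a short duplex can remain with them even though the fixative reacts poorly with it. In such a sample I would look for dye at the tetramer and above.

This mixture went directly from binding buffer into SDS, with nothing to crosslink it. The detergent should unfold the protein, separate its subunits and release the DNA. A monomer near 53 kDa and probe at the front are exactly what I should see, and they say nothing against binding in the original tube.

I will therefore read the gels in the ordinary way. The denaturing gel tells me about purity and degradation, and a single band of the right size is satisfactory. The native gel tells me about binding, and the probe shifts. I will record the batch as intact and able to bind DNA, leaving sequence specificity to the usual native competition assay.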